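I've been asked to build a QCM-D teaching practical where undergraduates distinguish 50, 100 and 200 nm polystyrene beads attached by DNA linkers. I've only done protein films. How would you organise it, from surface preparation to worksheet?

I'd have students identify three coded samples from their dissipation per hertz at the same frequency shift, which should rise with bead size. Unlike with thin protein films, Sauerbrey mass is misleading here, because the beads move on their tethers and drag liquid with them.

Prepare the surfaces yourself by leaving clean gold sensors overnight in about 0.5 mM PEG thiol containing 5% biotin-PEG thiol. Order two complementary biotinylated strands of about 50 bases, designed to leave a biotin at each end of the duplex. Load streptavidin-coated beads with one strand and wash thoroughly, since free DNA blocks capture. Check for clumps by DLS.

For a three-hour session, use degassed PBS at 25 °C and 50 µL/min:

- Record a baseline for 15 minutes.
- Add streptavidin at 20 µg/mL for 15 minutes and rinse, expecting roughly −20 to −25 Hz.
- Add the other strand at 0.5 µM for 15 minutes and rinse.
- Flow one bead size per channel for 20 to 30 minutes, starting near 0.01% solids, then rinse.
- Use a fourth channel without surface DNA to test for nonspecific binding.

The worksheet can then follow their reasoning:

- Predict whether many small beads could give the same frequency shift as a few large ones.
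- Calculate the streptavidin Sauerbrey mass and explain why it includes water.
- Zero the traces before bead injection and plot ΔD/|Δf| against |Δf| for overtone 5.
- Read each ratio at −15 Hz, rank the samples and compare with DLS.
- Explain why the ratio falls as beads accumulate, and why it shouldn't be extrapolated to zero. (Tethered beads interact through the liquid even when sparse, so the ratio varies roughly as |Δf|^−0.15 and a linear intercept depends on the range fitted.)

Pilot it once and adjust concentrations to give at least 20 Hz. The 200 nm beads will probably need more, as they are fewer and diffuse more slowly. If the control binds beads, add 0.01% Tween 20 throughout. If time is short, preload the streptavidin and DNA, and keep your pilot data for any group that gets a bubble.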